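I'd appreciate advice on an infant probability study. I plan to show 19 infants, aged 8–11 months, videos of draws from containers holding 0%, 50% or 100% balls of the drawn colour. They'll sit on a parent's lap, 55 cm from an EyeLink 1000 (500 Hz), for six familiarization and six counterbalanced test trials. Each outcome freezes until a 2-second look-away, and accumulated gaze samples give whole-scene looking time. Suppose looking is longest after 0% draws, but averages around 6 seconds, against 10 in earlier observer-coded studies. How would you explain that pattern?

Let's imagine we concluded that these infants were less interested than earlier ones, and were wrong. What would calibration and counterbalancing have missed? An observer keeps counting while a wriggling baby watches the screen, but the tracker counts only while it holds the eye. Leaning, a raised hand or slow reacquisition after a head turn all register as not looking.

That costs us twice. Brief gaps shrink the sum, and if missing samples drive the stopping rule, a two-second dropout ends the trial while the infant is still watching. We need about 40% lost to turn 10 seconds into 6, and together these could plausibly supply much of that in lap-held infants. Videos might also be less engaging than live displays, if those were used earlier.

Could dropout create the 0% advantage? It would have to differ systematically between similar, counterbalanced scenes, which is much less likely than general shortening.

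So we'd read longer looking after 0% draws as consistent with surprise at impossible outcomes, and the lower average as probably largely a measurement difference. We should record the infant's face, let a blind observer end trials, and compare coded with tracked durations. Recoding afterwards can recover gaps, but not looking cut off by premature endings.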